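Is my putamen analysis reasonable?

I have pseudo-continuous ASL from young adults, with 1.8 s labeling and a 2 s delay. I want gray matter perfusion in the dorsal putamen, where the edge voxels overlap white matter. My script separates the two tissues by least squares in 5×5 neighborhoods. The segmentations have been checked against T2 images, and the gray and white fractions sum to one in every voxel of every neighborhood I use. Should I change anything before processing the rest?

Best answer: Your script is fine for this region.

The thing to ask of any two-tissue fit is whether its neighborhoods contain cerebrospinal fluid. Label gets into that fluid and decays slowly, and a model with no place for it pushes it into gray matter. Even with timings like yours, this can add around 10% in cortex and 30% in choroid plexus. That is why a CSF fraction is normally worth including as a third regressor, although its coefficient picks up arteries as well and is no measure of water exchange.

But your gray and white fractions already sum to one throughout each kernel. There is no fluid fraction whose signal could be misassigned. A CSF column would be all zeros, and its coefficient could not be estimated.

Carry on fitting ΔM = pGM·mGM + pWM·mWM across the 25 voxels, with the fractions as predictors. Convert mGM to perfusion with your normal single-delay calibration, and average within the putamen mask. Revisit the model if you later extend it to the insula or the ventricular edge of the caudate.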